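When does less light fail to mean less of what you are measuring?

Curcumin, loaded into emulsion droplets, weakens the fluorescence of their tracer dye DiD by an unknown mechanism. Comparing loaded with empty droplets can then suggest poorer uptake by cells, however often the comparison is repeated.

Stronger blue light raises peroxide in yeast, yet gives lower readings from a red peroxide sensor because it bleaches the sensor faster. Each experimental variable tampers with its own gauge.

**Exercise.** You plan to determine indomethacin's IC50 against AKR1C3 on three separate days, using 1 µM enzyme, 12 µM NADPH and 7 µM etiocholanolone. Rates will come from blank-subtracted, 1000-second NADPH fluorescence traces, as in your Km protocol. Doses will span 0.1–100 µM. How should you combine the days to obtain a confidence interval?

**Solution.** The variable under test is in contact with the gauge, so any distortion will recur daily. Indomethacin corresponds to curcumin or blue light, and NADPH to the dimmed dye. With turnover this slow, blanks can fade faster than inhibited reactions, and activities stray below zero or far above 100%. Your interval would describe an artefact.

Success with Km does not carry over to inhibition. Unlike the droplet signal, a negative rate cannot be rescued by recalibration, so replace the measurement. Stop reactions at about 1000 seconds, after verifying linearity, with 200 µL cold acetonitrile. Quantify the extracted, derivatised product by GC-MS with methyltestosterone as internal standard. Fit each day's product-based percent activities to 100/[1 + ([I]/IC50)^h], where h is the slope factor, and calculate the interval from the three log IC50 values.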